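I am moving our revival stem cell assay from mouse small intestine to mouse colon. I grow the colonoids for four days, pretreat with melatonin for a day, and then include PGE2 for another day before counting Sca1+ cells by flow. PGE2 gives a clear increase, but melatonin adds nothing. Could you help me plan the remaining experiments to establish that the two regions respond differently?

First test earlier dosing. Small intestinal organoids activate YAP for roughly 72 hours after plating, and melatonin can enhance PGE2 during that period yet fail afterward. PGE2 works either way, so your control cannot exclude a missed window. Colon needs its own time course, so stain untreated colonoids for nuclear YAP daily through Day 4. Then start melatonin before any decline, alongside your current schedule, with equal exposures and age-matched controls. Calculate (combination − PGE2) − (melatonin − vehicle) for both schedules. Pursue a regional difference only if early treatment also fails.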